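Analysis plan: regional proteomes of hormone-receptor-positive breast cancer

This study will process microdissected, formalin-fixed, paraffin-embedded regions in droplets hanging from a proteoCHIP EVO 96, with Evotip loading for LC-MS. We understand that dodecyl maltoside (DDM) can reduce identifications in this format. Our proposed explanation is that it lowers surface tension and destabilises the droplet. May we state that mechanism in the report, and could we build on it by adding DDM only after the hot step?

We will state the effect, but present the mechanism only as a possibility. In this workflow, protein and peptide identifications decline as DDM increases from zero to 0.2%, with a loss even at 0.02%. An unstable droplet could explain that, but so could interference with C18 clean-up or LC-MS. Identification counts cannot distinguish these causes.

We will not build on the explanation. Delaying DDM until after decrosslinking still incurs the penalty, so preparation will omit it throughout.

1. Regions will be covered with 13 µL of 25 mM triethylammonium bicarbonate (TEAB). For direct collection into buffer, we will use 15 µL and finish within about 40 minutes.
2. The chip will be inverted over a 96-well plate prechilled to −20 °C, heated on an unlidded 90 °C block for 40 minutes, and cooled for five.
3. Each droplet will receive 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, without detergent, and hang at 37 °C for one hour.
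4. Digests will receive 1 µL of 10% formic acid and be spun into conditioned Evotips.

As laboratories report differing outcomes, a verification batch will precede the study samples. It will contain at least five matched regions per arm, in 25 mM TEAB with or without 0.02% DDM. The arms will be searched independently and compared on protein groups, peptides and the number of hormone-signalling proteins identified.

If the loss appears in our material, the report will say that DDM reduced identifications under our conditions, possibly through droplet destabilisation or interference with clean-up or LC-MS. It will make no claim about other tissues, much smaller inputs or other formats.

Study samples will be prepared without DDM unless it improves the identifications we require by more than the spread within the arms.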